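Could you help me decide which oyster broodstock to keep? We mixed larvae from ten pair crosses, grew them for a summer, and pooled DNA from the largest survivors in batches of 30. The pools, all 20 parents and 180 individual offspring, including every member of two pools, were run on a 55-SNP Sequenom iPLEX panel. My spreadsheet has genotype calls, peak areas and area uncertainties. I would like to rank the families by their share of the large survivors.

Those area uncertainties belong in the calculation. Absent alleles often receive small areas, so raw ratios pull homozygotes inward and can distort the frequencies behind your ranking.

For every individual and pool, first calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B. Drop assays with x + y below about 3, zero any remaining negatives, and take p = atan2(y, x)/(π/2) in radians. Homozygotes can tighten markedly while heterozygotes barely move. Plot both versions, since a gain in ranking accuracy is unproven.

Next, find each SNP's mean p for called AA, AB and BB oysters. Map these to 0, 0.5 and 1, interpolate each pool linearly, and clamp at the ends. Homozygotes can remain far from 0 and 1, which correcting heterozygote imbalance alone cannot repair. Check the two pools whose members you typed, especially for lost rare alleles.

Finally, fit pool frequencies to each cross's parental mean frequencies by nonnegative least squares, weighting SNPs by the squared Welch t-statistic between the clusters bracketing the pool. Rescale the shares to sum to one, and expect only a rough ranking.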